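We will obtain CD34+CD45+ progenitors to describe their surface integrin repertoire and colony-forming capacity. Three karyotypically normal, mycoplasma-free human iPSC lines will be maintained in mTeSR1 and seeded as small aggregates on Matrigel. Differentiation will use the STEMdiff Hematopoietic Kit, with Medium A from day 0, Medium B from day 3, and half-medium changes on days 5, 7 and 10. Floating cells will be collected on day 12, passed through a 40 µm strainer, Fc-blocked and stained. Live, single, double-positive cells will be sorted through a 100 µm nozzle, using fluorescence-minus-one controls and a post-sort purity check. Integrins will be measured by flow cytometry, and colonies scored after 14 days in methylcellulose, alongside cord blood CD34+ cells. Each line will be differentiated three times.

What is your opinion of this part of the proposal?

The main consideration is whether harvesting and sorting could distort the properties being described. Enzymatic detachment can damage surface epitopes, but these cells are collected from the medium without digestion. Taking only floating cells could leave behind progenitors that are more adhesive and carry different integrins. That would matter for a claim about every progenitor in the well, but the day 12 floating fraction is the normal product of this kit and a clearly defined population to characterise.

Contaminating cells are another possible problem. CD34 alone would admit endothelial cells, while CD45 alone would admit maturing myeloid cells. Requiring both largely addresses this, and Fc blocking, viability and singlet gates, fluorescence-minus-one controls and the purity check cover the likely staining and sorting errors. A 100 µm nozzle is gentle enough that serious loss of colony formation is unlikely. Sorting with antibodies against CD34 and CD45 also gives little reason to expect interference with integrin detection.

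The cord blood comparison deserves the closest look. Those cells differ in developmental stage, cytokine exposure and probably isolation and storage history, all of which can affect integrin levels and cloning efficiency. Differences therefore could not be assigned specifically to iPSC origin. However, the proposal makes no such attribution. Cord blood serves as a familiar reference and shows that the antibodies and methylcellulose work, and neither role requires an identical history.

Finally, surface abundance does not establish integrin activation, and colonies do not establish engraftment, but neither is claimed. Fourteen days is a suitable interval for scoring human erythroid and myeloid colonies. The medium schedule fits the kit, and three lines differentiated three times should reveal whether the profile is peculiar to one line or run.

On balance, this part of the proposal should go ahead as planned. The remaining risks limit how widely the findings apply without undermining the descriptive aim, and it is very likely to give an interpretable account of these progenitors.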